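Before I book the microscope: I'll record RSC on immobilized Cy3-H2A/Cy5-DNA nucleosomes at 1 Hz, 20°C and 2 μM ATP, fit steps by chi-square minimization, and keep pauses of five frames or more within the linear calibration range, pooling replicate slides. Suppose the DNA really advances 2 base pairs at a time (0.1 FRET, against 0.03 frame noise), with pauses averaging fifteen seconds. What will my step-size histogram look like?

Let's first put the step beside the noise. We estimate each step from the difference between two plateau means. With five frames on each side, its uncertainty is 0.03 times the square root of 2/5, or about 0.019 FRET. With fifteen frames, it is about 0.011. Our 0.1 step is therefore roughly five to nine standard errors, with an uncertainty of 0.2 to 0.4 base pairs.

Could the fit split steps and invent a smaller size? Chi-square always improves when we add steps, so we need a sensible stopping rule. But a false 1 base pair intermediate must sit 0.05 from its neighbours for five frames, nearly four standard errors of that mean. This should be far too rare to move the peak.

Merging is more plausible. If the pauses are roughly exponential with a fifteen-second mean, about a quarter to 30% fall below our cutoff. Measuring across one discarded pause gives us 4 base pairs, and across two gives 6. We would still get roughly 70% single steps, 20% doubles and a few larger ones. The finite linear range trims those larger jumps further, and counting only steps between directly adjacent accepted pauses would remove many of them.

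So we should see a dominant peak at about 2 base pairs, or 0.1 FRET, with a standard deviation of a few tenths of a base pair, a much smaller bump near 4, and perhaps a trace at 6. The main peak will reflect the real step, so we can book the microscope.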